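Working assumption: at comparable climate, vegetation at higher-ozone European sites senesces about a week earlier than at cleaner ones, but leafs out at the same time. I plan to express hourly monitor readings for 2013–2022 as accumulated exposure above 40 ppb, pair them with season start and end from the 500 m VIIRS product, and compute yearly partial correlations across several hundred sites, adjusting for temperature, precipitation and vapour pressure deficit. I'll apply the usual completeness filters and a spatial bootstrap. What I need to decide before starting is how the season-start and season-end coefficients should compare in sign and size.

Let's draw two plots with ozone exposure along the bottom, season start on one and season end on the other, with climate removed from both axes. Each point is a site in a given year, so we are making the same between-site comparison that the assumption describes. We get a flat cloud for spring and a downward tilt for autumn.

Could VIIRS create or hide that tilt? Its dates come from curves fitted to greenness, and cloud, snow, low autumn sun and mixed pixels can all shift them. A constant offset drops out of a correlation, while random error only weakens it. To erase or reverse our signal, we would need a bias of about a week that tracks ozone after climate adjustment. Snow and sun angle do vary geographically, but temperature should absorb much of that, and we are using one product throughout. Some blurring is likely, whereas a bias that large and that well aligned is not.

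Now we can size the tilt, since a week is a difference in dates and a correlation also depends on scatter. Suppose, roughly, that the contrast between cleaner and more polluted sites spans two standard deviations of adjusted exposure. That gives us 3.5 days per standard deviation. If season end still varies by roughly 12 to 20 days after climate adjustment, we get a correlation of about −0.2 to −0.3. With several hundred sites that should usually show, although spatial clustering will widen the intervals and some years may overlap zero.

So, with dates coded as day of year, we should expect a negative season-end coefficient, modest but clearly the larger in magnitude, and a season-start coefficient scattered around zero with no consistent sign. The season shortens from its autumn end, and the plan can go ahead as described.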